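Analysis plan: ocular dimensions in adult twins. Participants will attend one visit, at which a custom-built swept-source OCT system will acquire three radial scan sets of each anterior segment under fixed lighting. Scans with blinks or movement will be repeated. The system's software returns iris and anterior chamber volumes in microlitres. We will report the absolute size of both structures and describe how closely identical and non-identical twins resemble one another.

Volumes will be computed only after outline correction. Pigment obscures the iris root and the pupil margin merges with the lens, so software tends to omit tissue that averaging three scans cannot restore. A grader will extend each iris outline to the ciliary body junction and pupil edge, and a colleague will verify it. We anticipate iris shortfalls of up to roughly a tenth and chamber excesses near 1%, although neither is established for this instrument. Any offset for untraced eyes will therefore come from paired automatic and corrected volumes in our own participants.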